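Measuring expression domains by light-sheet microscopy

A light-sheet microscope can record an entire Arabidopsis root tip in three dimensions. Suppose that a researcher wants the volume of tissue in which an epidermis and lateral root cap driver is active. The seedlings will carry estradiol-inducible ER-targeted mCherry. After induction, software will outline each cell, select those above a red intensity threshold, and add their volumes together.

An intensity threshold cannot tell where within a cell the fluorescence lies. This matters because one estradiol-inducible ER-mCherry cassette is known to give a weak nuclear and cytoplasmic halo in neighboring Arabidopsis root cells. The halo is in the specimen, so changing microscopes does not remove it, and a low threshold may add cortex to the total. Movement of free mCherry is the probable explanation, although it remains untested.

Measure the domain with ER-targeted CFP driven by the same promoter. After 24 hours in 10 μM β-estradiol, this reporter is detected only in source cells, with the caveat that its sensitivity may differ from that of mCherry. Select a line with clearly induced CFP, because a red line does not always have it. Record wild-type roots with identical settings and treat matching signal as background. The meristem autofluoresces in this channel and may mask faint expression.

Where the light-sheet images cannot resolve an ER network or perinuclear ring, inspect thin confocal sections. Sum the volumes of only those cells with clear ER signal.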